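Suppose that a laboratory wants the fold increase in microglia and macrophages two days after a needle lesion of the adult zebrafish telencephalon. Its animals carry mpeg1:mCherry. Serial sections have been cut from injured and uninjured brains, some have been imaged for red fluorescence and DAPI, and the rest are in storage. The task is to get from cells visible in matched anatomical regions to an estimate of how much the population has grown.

A cell enters a fluorescence count only if it is both present and detectably expressing the marker. With N cells present and a fraction p expressing mCherry, the red count is R = pN. Hence the observed fold increase equals the true increase multiplied by p(injured) / p(control).

That multiplier disappears only when the fractions match. In zebrafish retina, p is essentially one before injury and clearly lower soon afterwards, perhaps because arriving cells express the reporter slowly or activated cells reduce it. Checking healthy tissue measures only p(control), and requiring a second marker alongside mCherry leaves p in the equation.

We therefore need a count independent of the reporter. Stain stored sections for L-plastin and let L include every intact nucleus surrounded by positive cytoplasm. As L includes other leukocytes, examine adjacent sections with Mpx and H&E. When macrophage morphology dominates and neutrophils are rare, N ≈ L. Otherwise, subtract neutrophils, using matching density units. The fold increase is N(injured) / N(control).

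Retinal evidence may not transfer to brain, so test it by calculating 1 − (double-positive cells / L) in both conditions.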